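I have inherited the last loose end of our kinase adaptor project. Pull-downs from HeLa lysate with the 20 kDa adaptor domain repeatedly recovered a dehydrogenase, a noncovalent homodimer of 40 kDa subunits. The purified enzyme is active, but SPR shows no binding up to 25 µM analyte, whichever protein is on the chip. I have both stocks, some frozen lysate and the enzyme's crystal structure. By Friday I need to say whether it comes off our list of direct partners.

I should split the dimer on the chip and inject the adaptor again before crossing anything off. Lysate may contain free subunits, while my concentrated stock will be mostly assembled. If the adaptor recognizes the face where the subunits meet, that site was buried in both orientations.

First I'll run untreated lysate over a size exclusion column and locate the enzyme by mass spectrometry. Elution near 40 kDa would suggest that monomer was available.

Next I'll amine-couple the enzyme at low density with light activation, so most dimers are held by one subunit, and write down the immobilized response. I'll inject 0.05 to 25 µM adaptor without acidic regeneration. If that is still flat, I'll pulse 10 mM glycine for 30 to 60 seconds and restore running buffer, stepping from pH 3 toward pH 2 only as far as needed.

The essential check is that the immobilized signal halves. If I couple 600 RU, I want a plateau near 300. A smaller loss could mean incomplete dissociation, multiple tethers or dimers that separated during coupling.

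Then I'll repeat the adaptor series. For one site per subunit, Rmax is the remaining response times bait mass over subunit mass, which would be 300 × 20/40 = 150 RU.

Acid might just make things sticky, so unrelated analytes must not bind this surface, and the adaptor must not bind an unrelated acid-treated protein. I'll also order enzyme peptides of 15 to 20 residues from inside and outside the interface, screen them at 20 µM over immobilized adaptor, and titrate any that bind.

Specific, concentration-dependent binding keeps the hit, recorded as monomer binding. A negative on a verified monomer surface removes it. Without verified dissociation, I'll report it as unresolved. The precedent is a single protein pair, so I can't guess the odds, and binding would prove neither native folding nor a role in cells.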